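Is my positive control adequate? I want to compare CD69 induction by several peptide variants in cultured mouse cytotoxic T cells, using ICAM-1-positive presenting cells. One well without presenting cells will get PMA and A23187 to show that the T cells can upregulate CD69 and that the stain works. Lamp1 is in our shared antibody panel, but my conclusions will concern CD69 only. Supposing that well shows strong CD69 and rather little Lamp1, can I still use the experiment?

Your drug well only has to validate CD69, and strong CD69 does that. PMA and A23187 induce it well in these cells without any targets, and modest Lamp1 alongside it is an expected result.

Trouble arises when someone uses the drugs to bypass a degranulation defect and blames the granules when rescue fails. Robust degranulation against ICAM-bearing targets still needs antigen and LFA-1 engagement, so poor contact can produce that failure. The Lamp1 response to drugs differs among labs, and anyone drawing that inference should check drugs alone against drugs plus targets in their own cells. Your peptide comparison makes no such inference.

Run the usual controls. Include unstimulated T cells and presenting cells without peptide, keep cell ratios and incubation times equal, and titrate each variant over the same range. Gate on live CD8 T cells, set the CD69 threshold from the negative controls, and confirm that the drug well sits clearly above it. If it does, accept the positive control and compare the peptides as planned.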